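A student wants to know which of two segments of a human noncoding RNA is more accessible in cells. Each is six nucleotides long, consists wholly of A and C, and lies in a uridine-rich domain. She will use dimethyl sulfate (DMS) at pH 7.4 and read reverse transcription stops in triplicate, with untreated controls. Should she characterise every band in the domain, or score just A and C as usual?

Scoring by sequence letter can discard information when a letter hides a modified base with different reactivity. In cellular RNA, reproducible DMS stops at U may mark pseudouridine, although reports conflict and anyone interpreting such bands should check them.

For that to mislead her, the answer would have to depend on a uridine's signal. Neither segment contains one. Nearby pseudouridines may well give bands, but identifying them would change none of her twelve measurements, and any influence on folding is already part of the accessibility she wants to measure.

She should take the usual route. She can subtract the untreated background, normalise the lanes, and compare the two segments, A with A and C with C, across replicates.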